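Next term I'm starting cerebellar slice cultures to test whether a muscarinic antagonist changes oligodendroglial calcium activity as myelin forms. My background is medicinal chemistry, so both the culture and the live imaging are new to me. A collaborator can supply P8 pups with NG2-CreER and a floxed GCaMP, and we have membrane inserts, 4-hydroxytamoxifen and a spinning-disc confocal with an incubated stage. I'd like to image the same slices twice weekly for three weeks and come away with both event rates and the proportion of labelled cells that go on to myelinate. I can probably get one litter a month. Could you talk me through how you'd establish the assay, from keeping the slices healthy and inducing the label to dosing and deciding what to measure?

Use the first litter to check that you can follow cells through myelination. GCaMP3 can dim as oligodendrocytes mature, making successful differentiation look like silence or death. This may not hold for other variants or in culture, so compare live images with the same fields stained for GFP and MBP. If sheath-bearing cells appear only after staining, your event rates cover only earlier stages. Ask for a Cre-dependent tdTomato allele too, checking that it stays bright, or fall back on registered endpoint anti-GFP staining.

Cut 300 µm parasagittal slices in cold dissection medium. Culture three per insert over 1 ml of 50% MEM, 25% horse serum and 25% balanced salts, with glucose and glutamine, at 35–37°C in 5% CO2. Feed every two or three days, keeping the tops unsubmerged. Healthy slices flatten and turn translucent.

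Try 1 µM 4-hydroxytamoxifen for the first 48 hours, excluding labelled pericytes from analysis. Record a baseline around day four, then start dosing, since much myelination occurs within two weeks. Compare vehicle with roughly 10 and 100 times the antagonist's Ki, allowing for serum binding and refreshing at feeds. Confirm blockade with carbachol in spare slices.

Check that your objective can focus through the insert. Record at 2 Hz for five minutes at low power, at a fixed interval after feeding, keeping unimaged controls for phototoxicity.

Measure events per cell per minute by stage, and the fraction of all labelled lineage cells with MBP-positive sheaths at endpoint, counted by anti-GFP or tdTomato. Split each pup's slices across treatments, analyse blind by pup, and use at least three litters. Acute TTX helps identify neuronally mediated calcium effects.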